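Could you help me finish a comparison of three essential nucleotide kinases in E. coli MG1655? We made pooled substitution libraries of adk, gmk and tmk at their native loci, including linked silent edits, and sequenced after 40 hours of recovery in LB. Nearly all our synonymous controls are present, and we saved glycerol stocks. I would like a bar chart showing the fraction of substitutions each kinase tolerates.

Most people would first divide the substitutions detected at 40 hours by the number designed. However, defective variants can linger that long, and each gene sheds them at its own pace. Your bars could be too tall by different amounts, even changing their order.

Revive the stocks overnight and take a generation-zero sample. Run three cultures per library at OD600 no higher than 0.5, moving roughly 1,000 edited cells per variant each time. Harvest after 5, 10 and 15 generations, calculated by summing log2(final OD/starting OD).

Match sequencing depth per variant and count only reads that include the linked silent edits. For each kinase, follow the proportion of edits with fewer than about ten reads. Draw your bars from a single time at which all three proportions have largely stopped rising, going beyond 15 generations if needed, since that figure has limited support.

Show the 40-hour values alongside. Mark steadily declining survivors as impaired or still disappearing, and remake any surviving catalytic mutants individually before believing them.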